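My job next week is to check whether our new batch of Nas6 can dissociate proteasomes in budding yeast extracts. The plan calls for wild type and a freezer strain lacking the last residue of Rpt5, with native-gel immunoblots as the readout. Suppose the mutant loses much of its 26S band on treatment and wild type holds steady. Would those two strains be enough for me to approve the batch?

Free particles appear on these blots when Nas6 acts on a proteasome whose interface between regulatory and core particles is weakened. I therefore need an allele that weakens it enough to show a response.

A one-residue deletion can fall short with Rpt2, where it can look like wild type even though removing the whole HbYX motif reveals dissociation. I would want all three residues gone before calling any tail dispensable. My strain is an Rpt5 mutant, however, and losing the last residue is enough to make that one sensitive. A longer deletion would add nothing to this check.

I'll make extracts in 50 mM Tris-HCl pH 7.5, 5 mM MgCl2, 10% glycerol and 1 mM ATP, then add 0, 0.1 or 1 μM Nas6 and blot 4% native gels. One extra sample gets ATPγS first, which should almost abolish dissociation. Another gets Rpn14 in place of Nas6 and should stay intact.

I'll use the freezer strain as planned and approve the batch if the response is clear and the controls behave.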